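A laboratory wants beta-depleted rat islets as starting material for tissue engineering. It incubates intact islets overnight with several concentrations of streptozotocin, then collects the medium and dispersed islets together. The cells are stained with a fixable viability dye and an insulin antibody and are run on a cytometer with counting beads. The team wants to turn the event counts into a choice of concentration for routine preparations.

Most people would pick whichever dose removes most beta cells, trusting GLUT2 uptake to spare the rest. Yet in mouse islets, selectivity near 1 mM gives way to near-total killing by 1.5 mM. Rat thresholds need measuring.

Suppose a type makes up a living fraction f of vehicle cells, and a proportion s survives treatment. Dead cells remain in the total, so with similar recovery, checked by beads, its treated living fraction is g = fs. Hence s = g/f.

Calculate this for both types. Choose a dose where beta s falls and non-beta s stays near one.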